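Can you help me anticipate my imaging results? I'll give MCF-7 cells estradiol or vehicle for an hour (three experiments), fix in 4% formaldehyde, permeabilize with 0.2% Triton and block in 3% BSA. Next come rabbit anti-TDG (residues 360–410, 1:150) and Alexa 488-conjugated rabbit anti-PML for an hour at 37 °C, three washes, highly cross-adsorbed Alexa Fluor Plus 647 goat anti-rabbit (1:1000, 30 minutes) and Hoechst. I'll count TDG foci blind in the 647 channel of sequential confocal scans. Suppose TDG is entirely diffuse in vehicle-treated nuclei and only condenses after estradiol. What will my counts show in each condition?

I'll trace what the 647 secondary can bind. Both primaries are rabbit IgG, and both are on the cells when it arrives. Attaching Alexa 488 to anti-PML doesn't stop goat anti-rabbit from recognising it, and cross-adsorption only removes reactivity to other species. So PML bodies will acquire the 647 label too.

Would that be visible over diffuse TDG? Very probably, since PML bodies concentrate their antigen into bright dots, roughly 5–20 per nucleus, and each primary can recruit several secondaries. Sequential scanning won't help, because the 647 dye is physically there.

I also wonder about antibody aggregates or nonspecific sticking. With blocking and washing, I'd expect only occasional specks, not confined to nuclei, and far too few to rival the PML bodies.

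So I expect your vehicle nuclei to show roughly 5–20 apparent TDG foci despite TDG being diffuse, nearly all coinciding with the 488 signal. Estradiol-treated nuclei will show their PML bodies plus any separate TDG condensates. Counts will rise from a false baseline if TDG condenses elsewhere, but may barely change if it condenses at PML bodies, and the colocalisation will be uninterpretable. I'd switch to a mouse anti-PML. Alternatively, finish the TDG primary and secondary first, block free secondary binding sites with normal rabbit IgG, and add the conjugated anti-PML last. A control omitting anti-TDG should show 647 dots with your current protocol and lose them once it is corrected.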